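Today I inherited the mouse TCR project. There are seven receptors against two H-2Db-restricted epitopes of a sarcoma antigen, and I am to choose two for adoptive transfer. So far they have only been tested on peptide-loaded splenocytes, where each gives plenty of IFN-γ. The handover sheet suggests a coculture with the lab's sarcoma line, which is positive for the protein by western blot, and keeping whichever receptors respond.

Before anything else, I need a wider set of targets, spanning antigen dose and cell type. I'll use the sarcoma as it is, the sarcoma overexpressing the whole protein, and an unrelated Db-positive line given that construct, with antigen-free partners for both backgrounds.

A band on a blot doesn't tell me how much of either peptide reaches the surface. A middling receptor could miss a sparse epitope, and I could lose that whole specificity while the other looked fine.

I'll plate one TCR-positive cell per target, dilute down to one per fifty, and read both killing and IFN-γ. Silence counts against a receptor only where another with the same specificity responds in an antigen-dependent way. If a whole group is silent, I'll question the targets. Anything activated by antigen-free cells goes.

The precedent is just one human HBV epitope, so it may not carry over to mice. Comparing my two sarcoma versions will show whether dose matters here. My final pair must still recognize unmodified tumour cells before any transfer.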